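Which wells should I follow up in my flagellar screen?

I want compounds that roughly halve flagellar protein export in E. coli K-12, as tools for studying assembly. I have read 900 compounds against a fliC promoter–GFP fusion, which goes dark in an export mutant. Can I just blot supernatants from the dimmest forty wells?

Blotting only dim wells risks discarding the partial inhibitors you want. Export affects fliC indirectly, through FlgM retention, and a partial block might leave GFP unchanged. Relaxing the cutoff would then recover little. Yersinia's analogous feedback seems to need roughly 70% inhibition, although evidence is thin and your system may differ. Compare GFP with exported protein across graded inhibition. Unless they track, immunoassay supernatants from all 900 for an exported substrate, controlling for density and lysis. Calculate inhibition as 1 − (compound − mutant)/(vehicle − mutant), and keep reproducible hits regardless of fluorescence.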